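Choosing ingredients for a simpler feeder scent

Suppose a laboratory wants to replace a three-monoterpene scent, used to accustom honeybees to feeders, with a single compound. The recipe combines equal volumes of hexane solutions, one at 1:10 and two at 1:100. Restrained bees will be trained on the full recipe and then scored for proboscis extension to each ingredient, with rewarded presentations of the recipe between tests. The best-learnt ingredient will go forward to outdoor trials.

The choice depends chiefly on how testing begins. For blends such as limonene, myrcene and β-pinene in these proportions, only the most concentrated ingredient performs like the whole scent in a first round at 1:1000. In later rounds at 1:100 and 1:10, every ingredient does. Relying on those rounds would make the three seem interchangeable.

Does a strong stimulus draw out a weak memory, or do the rewards between tests teach the minor ingredients? A reasonable guess is that either could contribute, and starting weak guards against both.

First establish, with separate bees, that each ingredient can be learnt and told apart at 1:1000. For monoterpenes other than that trio, also pilot the dilution. Reward two groups of about 30 equally, test one at training strength and one at a weak but detectable level in random odorant order, and retain the weak test if it uncovers additional differences.

Next, assign 30 bees to each training blend. Include the recipe, versions with each other ingredient dominant, and an even mixture. In the trio above, the advantage follows relative concentration, whichever compound holds the larger share. Deliver odour from 5 µl on filter paper for 6 seconds, with 1 M sucrose in the second half. Run three trials spaced by ten minutes, and one more the morning after.

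Present all ingredients without reward at 1:1000, then at 1:100, and finally at 1:10. Between tests, reward the blend for 0.5–1 second. Among bees that answer it every time, compare each ingredient with the blend by McNemar's test, dividing 0.05 by the number of comparisons.

If all three lag similarly at 1:1000, as they do after training on an even mixture, name no winner. If one exceeds the others and approaches the full scent in that first round, take it to the outdoor trials.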